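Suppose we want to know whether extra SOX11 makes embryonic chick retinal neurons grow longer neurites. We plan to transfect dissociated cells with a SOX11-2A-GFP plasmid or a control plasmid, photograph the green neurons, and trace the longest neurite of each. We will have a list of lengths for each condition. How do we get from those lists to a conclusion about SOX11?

Each length in such a list reflects what a particular construct did to a cell, while the green signal shows only that the cell made GFP. Fluorescence does not establish that the protein encoded beside it is fully active.

The difference between the lists therefore depends both on what the gene can do and on how much of that activity the construct retains. A flat result could mean that either is missing.

Activity can be lost this way. In transfected rat cortical neurons, KLF6 placed upstream of T2A-mCherry promotes less neurite growth than untagged KLF6 and can look inactive. The cause is unknown, and it is not established whether the loss extends to other genes or to chick cells. We have to measure it for SOX11, and two unknowns call for a third condition.

1. Prepare the linked construct, untagged SOX11, and an inert gene such as EBFP, matching the backbone and total DNA.
2. Mark the untagged and control cells with a separate EGFP plasmid. One part reporter to four parts test plasmid is workable in rat neurons. Identify cells with the linked construct by their own GFP, as you would in real use.
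3. Immunostain to confirm that marked retinal neurons have elevated SOX11.
4. Grow and trace all three groups side by side.
5. Call the mean lengths L for linked, U for untagged and C for control. Estimate U − C, L − C and L − U, each with its uncertainty. The last matters because both constructs can beat the control and still differ.

If neither beats the control, you have learned nothing about the linkage, so check expression and the assay. Keep SOX11-2A-GFP if it beats the control and matches untagged SOX11 with adequate precision. Otherwise, base your conclusion on the untagged gene.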